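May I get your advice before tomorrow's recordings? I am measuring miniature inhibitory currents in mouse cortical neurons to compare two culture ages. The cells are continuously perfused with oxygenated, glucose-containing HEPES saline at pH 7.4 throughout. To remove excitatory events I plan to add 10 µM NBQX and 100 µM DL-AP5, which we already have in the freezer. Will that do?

Yes, it will. DL-AP5 causes trouble around pH 6.6 to 7.2, where its L-isomer boosts the acid-sensing channel ASIC1a. Such experiments need pure D-AP5, plus an ASIC control under oxygen-glucose deprivation, when blockers can raise glutamate and aggravate injury. Your well-supplied cells stay at pH 7.4, where the direct effect is negligible.

Use your stock, which provides 50 µM D-AP5. Wash both antagonists in, wait for a stable baseline, and compare event frequency and amplitude between ages as you normally would.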